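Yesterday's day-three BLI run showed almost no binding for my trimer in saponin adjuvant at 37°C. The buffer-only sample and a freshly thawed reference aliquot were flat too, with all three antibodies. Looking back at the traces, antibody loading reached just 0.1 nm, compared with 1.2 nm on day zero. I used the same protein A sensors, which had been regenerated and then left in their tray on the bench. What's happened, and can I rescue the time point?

Your protein A sensors have almost certainly failed, most likely by drying out on the bench after regeneration. With less than a tenth of the usual antibody loaded and the fresh reference flat too, this run says nothing about your trimer's stability.

Move any remaining day-three samples to 4°C now, including the buffer-only control. Hydrate new sensors for at least ten minutes and load one with antibody at your day-zero concentration. If it reaches about 1.2 nm, rerun everything today alongside a fresh reference aliquot. If the old sensors stayed wet, acid damage from regeneration is the next suspect, with the same fix. If new ones also load poorly, remake the antibody dilutions and check the buffer.

Samples refrigerated since yesterday are a reasonable day three, with the hold noted. If they stayed at 37°C, call them day four, and intact binding then covers day three as well. If none remains, incubate a new aliquot for three days. Without new sensors, a capture ELISA with the same antibodies will do, provided you compare against the reference.

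Express binding relative to the same-day reference, at matched loading, to allow for the sensor change. To store used sensors in future, dip them in 15% sucrose before drying, or keep them in buffer at 4°C for short gaps.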